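You might see a protein's export fall in Legionella lacking the adaptor IcmS, and decide that it needs that adaptor. But by the usual harvest time, these mutants have also degraded DotL, a central piece of the export machine. Even cargo that never uses the adaptor is held back.

Or take a protein tail that binds 14-3-3 only when phosphorylated. Clip off its final residue, and binding in cells seems to disappear. Affinity has fallen only moderately, but you've hampered phosphorylation as well. Both times, two injuries are being counted as one.

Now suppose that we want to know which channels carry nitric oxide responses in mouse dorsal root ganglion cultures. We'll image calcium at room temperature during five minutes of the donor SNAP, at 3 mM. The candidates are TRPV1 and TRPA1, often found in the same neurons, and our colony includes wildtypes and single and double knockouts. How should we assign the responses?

Whatever we take away may drag a second function down with it. Put TRPV1 where IcmS was, and TRPA1 where DotL or phosphorylation was, and you can see how TRPV1 would appear to carry everything.

Indeed, TRPV1 knockouts can lose virtually all of TRPA1's slow SNAP responses while still answering mustard oil. Acute blockade leaves most of them, so perhaps ongoing TRPV1 activity maintains its partner. The evidence is modest, and labs using other agonists get different results, so check for yourselves.

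Begin with wildtype cells, blocking TRPV1 with 1 µM BCTC or TRPA1 with 100 µM AP-18, three minutes before SNAP. Then pilot the knockouts, recording how many cells respond and how strongly. If deletion costs more than blockade, try reviving the response with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. Double knockouts should stay at background.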